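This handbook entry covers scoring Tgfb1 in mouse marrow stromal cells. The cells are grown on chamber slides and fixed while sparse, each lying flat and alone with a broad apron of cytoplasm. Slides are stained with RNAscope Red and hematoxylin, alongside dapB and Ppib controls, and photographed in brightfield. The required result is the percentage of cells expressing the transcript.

Red dots can be hidden where hematoxylin-stained nuclei crowd together, which is why marrow sections need their fluorescent red product imaged through a TRITC/Cy3 filter. These cells are large and separate, so ordinary brightfield scoring is appropriate.

1. Confirm Ppib staining, because degraded RNA produces false negatives.
2. Set a dot cutoff that fewer than 1% of dapB cells reach, to exclude background.
3. Count dots in brightfield, since the broad cytoplasm leaves them plainly visible.
4. Report the percentage reaching the cutoff separately from staining strength, because weak expressers also count.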